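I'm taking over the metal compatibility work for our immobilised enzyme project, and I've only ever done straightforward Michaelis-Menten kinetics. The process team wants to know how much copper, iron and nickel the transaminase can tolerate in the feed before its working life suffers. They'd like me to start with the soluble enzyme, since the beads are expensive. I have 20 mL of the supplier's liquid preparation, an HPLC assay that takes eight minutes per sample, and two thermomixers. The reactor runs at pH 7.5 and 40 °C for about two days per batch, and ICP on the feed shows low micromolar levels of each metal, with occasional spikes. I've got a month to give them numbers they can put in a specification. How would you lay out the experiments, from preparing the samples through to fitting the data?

Measure activity loss over time at each metal concentration, since working life depends on the inactivation rate.

1. In week one, desalt some enzyme into process buffer to remove additives that bind metals, then restore process PLP levels. Storage stabilisers such as ammonium sulfate can mask copper damage and make a limit too generous. This may not apply to your transaminase, so if the preparation contains any, compare desalted and supplied enzyme at one damaging copper dose. Establish a linear assay and a metal-free decay curve at pH 7.5 and 40 °C.
2. In week two, screen each metal at 1, 10 and 100 µM, extending this to cover your spikes. Use fresh stocks and the feed's iron oxidation state. Keep enzyme concentration low and constant, because protein soaks up metal.
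3. Sample duplicates at 0, 2, 6, 24 and 48 hours, dilute into assay mix and quench after a fixed time. With controls, that is 100 injections, or about 13 hours. Assay some with EDTA to distinguish reversible inhibition from permanent damage.
4. In week three, refine the concentrations and test the metals together in real feed, including a spike. Check dissolved metal by ICP, since iron precipitates.
5. Fit A = A0 exp(−kt), checking for biphasic decay, and plot k against concentration. Set the limit where the upper confidence bound reaches an agreed loss, perhaps a 20% shorter half-life.

Use week four to confirm the limits on a little immobilised enzyme. Supports can accumulate metal across batches, so label the soluble results provisional.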